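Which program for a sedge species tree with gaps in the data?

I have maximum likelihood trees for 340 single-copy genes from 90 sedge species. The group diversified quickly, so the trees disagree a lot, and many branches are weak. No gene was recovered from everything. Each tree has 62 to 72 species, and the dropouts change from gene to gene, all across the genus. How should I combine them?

The standard choice is hybrid weighted ASTRAL, whose weakness is that it can fall behind unweighted ASTRAL-III when roughly 80% of species are randomly absent per gene. Data that sparse call for Asteroid and unweighted ASTER alongside ASTRAL-III, while loci confined to clades favor support-weighted ASTRID.

Your trees lack only 20–31% of the species, and the dropouts are scattered, so neither concern applies. In this range, discounting unreliable quartets usually improves accuracy. Keep the weak branches, compute aBayes supports, rescale each value s to (3s − 1)/2, and run hybrid weighted ASTRAL.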